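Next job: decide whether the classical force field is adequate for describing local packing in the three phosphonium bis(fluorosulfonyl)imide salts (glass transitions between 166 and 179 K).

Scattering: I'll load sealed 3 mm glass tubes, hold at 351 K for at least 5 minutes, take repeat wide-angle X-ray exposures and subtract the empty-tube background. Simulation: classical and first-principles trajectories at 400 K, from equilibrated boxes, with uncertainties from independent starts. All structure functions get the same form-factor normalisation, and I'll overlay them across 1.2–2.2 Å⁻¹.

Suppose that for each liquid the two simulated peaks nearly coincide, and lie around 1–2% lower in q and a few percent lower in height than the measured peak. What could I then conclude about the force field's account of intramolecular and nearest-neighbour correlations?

Comparing simulated and measured structure functions assumes an equilibrated, isotropic liquid whose structure changes smoothly with temperature, as in ordinary molecular liquids. Viscous ionic liquids can violate this near vitrification, but both temperatures here are roughly twice the glass transition temperature or more, so arrested structure is not a credible concern.

The 49 K mismatch still needs sizing. A typical volumetric expansion coefficient of roughly 6 × 10⁻⁴ per kelvin gives about 3% expansion, or 1% longer spacings. The simulated peak should therefore lie about 1% lower in q and be slightly broader and weaker. That matches the direction and much of the size of the offset, while being far too small to conceal a major packing error. Intramolecular distances change even less. The two simulations also share a temperature, so their agreement is unaffected.

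The force field can be judged adequate for the intramolecular and nearest-neighbour correlations that contribute over 1.2–2.2 Å⁻¹ in all three salts. It matches first-principles dynamics and differs from experiment by about what warming would produce, so the residual does not justify reparameterisation. This conclusion concerns average local packing, and does not extend to individual conformer populations or lower-q charge ordering.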